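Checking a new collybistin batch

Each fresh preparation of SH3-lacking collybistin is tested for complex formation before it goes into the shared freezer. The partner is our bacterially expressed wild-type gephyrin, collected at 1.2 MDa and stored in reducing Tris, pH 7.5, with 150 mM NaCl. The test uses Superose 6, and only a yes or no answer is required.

Plain mixing fails when gephyrin consists of isolated trimers, which need brain lipids to form a column-stable complex. This stock already consists of higher oligomers, so the ordinary procedure is appropriate.

1. Mix the proteins at about 17 µM each in storage buffer, and give them 30 minutes on ice to assemble.
2. Centrifuge to remove precipitate, then inject.
3. Run each protein separately to establish its background at the void.
4. Pass the batch if the void peak grows and contains both proteins on a gel, since that indicates assembly.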